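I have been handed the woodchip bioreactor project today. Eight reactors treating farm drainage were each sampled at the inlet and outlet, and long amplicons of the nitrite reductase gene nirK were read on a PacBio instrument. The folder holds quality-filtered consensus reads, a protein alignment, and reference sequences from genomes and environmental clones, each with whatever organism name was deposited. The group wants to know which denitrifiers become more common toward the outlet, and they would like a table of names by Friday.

My first thought was to train the classifier on the deposited lineages. But nirK has moved between distant taxa, and some genomes carry divergent copies. Near-identical references can belong to different phyla, so bootstrap votes will split and many OTUs could stop at Bacteria. Longer reads cannot repair those labels.

So the references come first. I will assign each gene copy to a published clade using the protein tree, never the organism's name, and mark doubtful placements as unassigned. Clones inside clades stay, with their missing ranks padded. Then I will prefix every rank, as in `CladeA_Bacteria;CladeA_Phylum;CladeA_Class;`, down to genus. Votes can then agree on a clade even when the phylum is uncertain.

I will cluster with OptiClust at 97%, since greedy clustering can merge distinct sequences, coarsen names and hide the difference between inlet and outlet. I will classify at a starting cutoff of 50 and report the clade plus the deepest supported taxon.

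More names need not mean correct names, so I must check errors on held-out references and confirm key OTUs on the tree.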